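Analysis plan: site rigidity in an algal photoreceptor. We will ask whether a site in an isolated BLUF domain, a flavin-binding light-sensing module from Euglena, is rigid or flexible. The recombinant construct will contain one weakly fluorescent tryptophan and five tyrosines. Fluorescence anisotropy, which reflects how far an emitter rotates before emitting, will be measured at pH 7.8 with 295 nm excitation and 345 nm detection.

Interpretation will wait until a tryptophan-free variant has been measured. The BLUF domain of AppA gives substantial emission at these wavelengths with all its tryptophans replaced. Whether the Euglena domain shares this behaviour is unsettled, but any such light would enter the anisotropy in proportion to its intensity and survive a buffer blank.

We will compare buffer, construct and variant at equal protein concentration, pH and settings, then apply these rules in order.

1. If the variant's net emission is negligible beside the construct's, we will analyse anisotropy conventionally.
2. Otherwise, we will repurify it. If that removes the signal, both proteins will be purified that way and compared again.
3. For a persistent signal, we will record emission and 295 nm absorbance from about pH 6 to 9, where the variant stays folded. A reversible rise in both would support ionized tyrosine and prompt a retest at a lower pH compatible with function.
4. If background remains, we will try 7-azatryptophan at the site, with 310 nm excitation and 380 nm detection.

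We will accept labelled data when the photoresponse is intact and unlabelled protein shows no band.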